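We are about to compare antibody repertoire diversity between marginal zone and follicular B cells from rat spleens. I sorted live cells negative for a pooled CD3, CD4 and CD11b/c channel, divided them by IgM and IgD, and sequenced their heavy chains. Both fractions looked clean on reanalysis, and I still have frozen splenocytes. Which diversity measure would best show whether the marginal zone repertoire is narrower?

Your exclusion channel contains CD4, which most marginal zone B cells carry in rats, unlike mice. Nearly half reach T-cell brightness, so you probably discarded half or more while keeping follicular cells. No diversity measure can make that CD4-low remainder stand for the whole subset.

This loss is predicted from staining, so check it by restaining frozen splenocytes with CD4 in its own channel and examining IgM-high, IgD-low cells. If they stain, sort again, excluding only CD3-positive and CD11b/c-positive cells. Then resequence and compare Shannon diversity at matched cell numbers and depth.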